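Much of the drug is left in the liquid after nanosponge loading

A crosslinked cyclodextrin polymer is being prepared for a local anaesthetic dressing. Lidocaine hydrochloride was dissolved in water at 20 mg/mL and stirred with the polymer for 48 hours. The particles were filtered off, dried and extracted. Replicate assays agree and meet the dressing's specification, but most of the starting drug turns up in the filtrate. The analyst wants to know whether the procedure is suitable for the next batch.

Leftover drug is normal when a carrier is offered more than it can take up, and it does not by itself indicate a fault.

The solvent deserves suspicion when a poorly water-soluble drug sits in the flask as undissolved crystals. Little can then reach the polymer's interior, and dissolving it fully in ethanol can improve uptake considerably, if the polymer withstands that solvent. Product can also be lost when a work-up saves only the supernatant.

Neither condition applies to this batch. The hydrochloride salt was entirely in solution from the start, and the particles themselves were recovered. There is no reason to expect the ethanol benefit here, so keep the aqueous procedure.

Finish with the routine checks. Add the drug in the product to that in the filtrate and any rinses, and confirm that the total is close to the amount weighed out. Extract unloaded polymer to rule out assay interference. Record loading as 100 × drug mass / carrier mass, naming the basis, and verify the release profile. Then make the next batch under the same conditions.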